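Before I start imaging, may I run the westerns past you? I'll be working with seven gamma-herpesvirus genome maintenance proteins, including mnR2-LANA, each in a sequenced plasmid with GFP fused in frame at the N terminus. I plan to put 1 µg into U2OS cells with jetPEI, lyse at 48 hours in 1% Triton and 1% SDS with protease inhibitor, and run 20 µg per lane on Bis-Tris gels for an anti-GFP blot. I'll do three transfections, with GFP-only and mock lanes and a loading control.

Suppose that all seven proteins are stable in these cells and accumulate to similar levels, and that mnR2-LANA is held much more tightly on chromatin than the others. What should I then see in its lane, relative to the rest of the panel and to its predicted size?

For most of the 48 hours, GFP–mnR2-LANA is being made, imported into the nucleus and bound to chromatin. The important moment comes at lysis, when it must either enter solution or remain with material that might be discarded. With Triton alone, a tightly bound protein could be lost in the nuclear pellet and appear poorly expressed. Here it also meets 1% SDS, which disrupts nuclei and strips proteins, including histones, from DNA. Triton moderates SDS by forming mixed micelles, but a substantial fraction would have to remain bound to make this lane conspicuously faint, and that is unlikely. Released DNA will make the lysate viscous, so shearing it before clearing or loading is sensible. Heating in sample buffer then removes the remaining noncovalent interactions, leaving the protein with no memory of how tightly it was held.

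A cloning error could give a product of the wrong length, but that would require a frameshift, premature stop or deletion to have escaped sequencing. With verified in-frame constructs, this is remote. A modest size discrepancy is more readily explained by composition, since LANA-family proteins often contain proline-rich or highly charged regions that slow migration in SDS gels. Such a shift would indicate neither a wrong construct nor stronger chromatin binding.

The mnR2-LANA lane should therefore show a main band of broadly similar intensity to the other six, allowing for less efficient transfer of the largest fusions. It should run near, or somewhat above, the predicted mass of mnR2-LANA plus about 27 kDa for GFP. The GFP-only lane should show a band near 27 kDa, and the mock lane should have no specific band. Tighter chromatin binding should produce no distinctive loss or shift on this blot, so that difference will have to be detected by imaging or fractionation.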